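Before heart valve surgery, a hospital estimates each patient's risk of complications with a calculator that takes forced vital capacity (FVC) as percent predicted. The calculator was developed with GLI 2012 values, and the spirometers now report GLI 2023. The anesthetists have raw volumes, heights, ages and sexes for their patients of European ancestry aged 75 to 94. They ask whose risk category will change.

Calculate r = old prediction / new prediction for every patient. Because measured volume is unchanged, new score = old score × r. Run both scores through the calculator.

Averaging the old group curves would guarantee r > 1 for Europeans. Refitting with constant group weights guarantees nothing, because Europeans dominate the oldest data, and that shifting mix apparently flattens the fitted decline. At average height, r drops below 1 around 78 in women and 91 in men, so older patients score worse. Only outcome data can show whether their reclassification is warranted.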